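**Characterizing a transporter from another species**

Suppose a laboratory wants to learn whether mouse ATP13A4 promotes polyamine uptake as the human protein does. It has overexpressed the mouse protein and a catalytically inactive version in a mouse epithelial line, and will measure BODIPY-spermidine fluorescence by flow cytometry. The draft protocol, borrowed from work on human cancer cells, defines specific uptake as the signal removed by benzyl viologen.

An inhibitor's effect does not necessarily travel with a protocol. Benzyl viologen can suppress native uptake in one line while leaving ATP13A4 overexpressers of another line fully bright. The draft definition could therefore make an active mouse protein appear inactive.

The better starting blocker is methylglyoxal bis(guanylhydrazone), abbreviated MGBG, which competes with polyamines for uptake. Expose parental, wild-type and mutant cultures to 10 µM MGBG or vehicle for 30 minutes. Label with 1 µM BODIPY-spermidine for two hours in medium containing heat-inactivated serum, then wash and measure background-subtracted mean fluorescence.

Define transporter-dependent uptake as the difference between wild type and mutant under vehicle. Divide the same difference under MGBG by this value and subtract the ratio from one to obtain the fraction blocked. Include a viability stain, as overexpression can make MGBG more toxic.

The overexpression evidence is limited to one cell background, so pilot both compounds in the mouse cells. If either leaves a large gap between wild type and mutant untouched, doubt that compound and trust the genetic comparison.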